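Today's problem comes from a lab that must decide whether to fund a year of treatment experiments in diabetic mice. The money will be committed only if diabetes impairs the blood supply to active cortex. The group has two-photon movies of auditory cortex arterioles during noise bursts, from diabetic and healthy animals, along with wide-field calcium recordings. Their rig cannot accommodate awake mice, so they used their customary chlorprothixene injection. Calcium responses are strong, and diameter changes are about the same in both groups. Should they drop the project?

Before you answer, ask whether the healthy mice dilated. Chlorprothixene can nearly abolish sound-evoked arteriolar dilation, possibly by blocking alpha-1 adrenergic receptors on smooth muscle, while wide-field calcium looks almost normal. Two groups whose vessels barely move will agree whatever diabetes does. Playing a longer sound will not bring the response back.

So the funding decision needs new recordings, and the change that matters most is the drug. Induce briefly with isoflurane and hold every mouse at about 1%. Give no chlorprothixene, even as premedication, because its effect may persist in combination. You may object that isoflurane is a vasodilator. At 1%, however, it widens resting vessels very little, and the evoked response arrives later but is preserved or enlarged. Blunting is reported above roughly 1.5%.

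Once resting diameter has settled, find the responsive cortex and separate arteries from veins with dual-wavelength intrinsic imaging. Choose similar vessel sizes and depths in both groups, since each affects timing. Begin with 2 seconds of 80 dB white noise. Let anaesthetised pilot traces set your peak window and trial spacing, or you may miss the late peak. Average the trials and compute 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset time and peak time with it.

Now, the evidence on chlorprothixene is thin, and results differ among labs, so test this on your own rig. Healthy mice must dilate well beyond the fluctuations in silent trials. If they respond weakly and their resting vessels are wide, suspect too much isoflurane. The diabetic model needs its own pilot as well.

Only then can you compare the groups and advise on the money. Remember that even light isoflurane weakens neurovascular coupling, so a claim about normal physiology would call for awake imaging.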